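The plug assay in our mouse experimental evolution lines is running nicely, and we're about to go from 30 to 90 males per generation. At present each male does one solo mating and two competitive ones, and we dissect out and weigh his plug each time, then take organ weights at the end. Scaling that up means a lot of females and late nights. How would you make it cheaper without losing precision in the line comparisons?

I'd give each male one solo mating and keep competitive trials for a subset or for key generations. Ninety males mated once use the same 90 females as your present design, rather than 270, and for a given number of matings, more males estimate a line mean at least as precisely as repeats do.

Solo plugs also have unambiguous ownership. After a double mating, even a clean split needn't separate the males, as the piece nearest the cervix can hold material from both in bank voles, and possibly in mice. For two-piece or apparently fused plugs, including those in your existing data, enter both males' masses as missing and report the number per line.

You may not need to assay all 90. With a repeatability of 0.5, 45 males measured once match 30 measured three times. Fit your existing data with selection treatment and mating context as fixed effects and line and male as random effects, then simulate the cheaper designs. If you're comparing selection regimes, lines are the replicates, so extra males soon stop helping.

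To cut the work further:

- Run competitive trials every third generation or so, on perhaps 10 to 15 randomly chosen males per line, balanced for mating order. If the response to a rival is your main trait, keep one solo and one competitive mating on fewer males instead, since solo plugs can't measure it.
- Shift the light cycle so darkness starts in mid-morning, allowing about two weeks for adjustment.
- Pair only females in proestrus or oestrus, and watch four to six arenas by infrared video. Return unmated females to the pool after a fixed cutoff, such as two hours.
- Include every line in each session, and standardise male age, sexual rest and time from ejaculation to dissection. Overnight pairing is tempting, but plug loss adds noise.
- Keep body and organ weights for all males, as they need no extra females. Take them a fixed week or so after mating so the seminal vesicles have refilled. Their mass can stand in for plug size if it predicts your solo plug weights.

Before switching, rerun your last few generations using only the solo plugs. If the line differences are similar, allowing for wider error bars, go ahead. If they appear only under competition, and survive excluding plugs of doubtful ownership, make that the mating you keep.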